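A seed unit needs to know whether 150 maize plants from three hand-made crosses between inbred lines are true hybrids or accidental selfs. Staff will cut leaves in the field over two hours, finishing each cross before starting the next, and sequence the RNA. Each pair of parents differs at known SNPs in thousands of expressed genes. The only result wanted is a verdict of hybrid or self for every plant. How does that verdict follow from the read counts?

The usual approach is to count both parents' alleles and ignore when each leaf was cut. Its flaw, in some uses, is that RNA allele ratios are not immune to sampling. In field-grown maize hybrid leaves, they vary with collection order at hundreds of genes, so a gene-by-gene comparison of crosses cut in succession is confounded. To see whether that matters here, work from inheritance to the verdict.

1. A selfed plant carries only its inbred mother's alleles. A true hybrid carries one maternal and one paternal copy wherever the parents differ.

2. Keep the SNPs at which the parents are homozygous for different alleles, and apply the normal quality and reference-bias filters. For each well-covered gene, count maternal reads m and paternal reads p.

3. Form the paternal fraction, f = p/(m + p). In a self, paternal reads arise only through errors such as miscalled or misassigned reads, so f is near zero. In a hybrid, both copies of most genes are transcribed, so f is spread around one half.

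4. Summarise each plant by the median of f across genes. Selfs will fall near zero and hybrids near one half, with both alleles plainly present at thousands of genes.

5. Now let collection order move f at a small minority of genes, as far as you like. The median is still held within the range of the unaffected majority. Nor can any change in expression give a self an allele that it never inherited. This holds whatever causes the shifts.

The deciding fact is that the reads serve only for one genome-wide verdict per plant. Interleaving the crosses or modelling order would leave that verdict unchanged. Cut the leaves cross by cross as planned, and accept as hybrids the plants that express both parents' alleles throughout the genome.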